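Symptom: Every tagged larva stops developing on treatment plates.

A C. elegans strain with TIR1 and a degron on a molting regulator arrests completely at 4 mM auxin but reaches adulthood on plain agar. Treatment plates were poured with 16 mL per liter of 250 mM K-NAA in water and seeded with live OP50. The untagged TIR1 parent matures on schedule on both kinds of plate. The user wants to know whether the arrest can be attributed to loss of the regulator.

Likely cause: The degron is working as intended.

What to rule out: High auxin doses can confuse a developmental assay when IAA or free-acid NAA is added from ethanol. Near 4 mM, either preparation may give a poorer lawn, so treated animals get less food as well as extra solvent. These plates contain the potassium salt dissolved in water, which is the preparation that supports better bacterial growth. No ethanol was added, so plain agar is the correct control. The parent's normal development also shows that the plates can support growth.

Action: Keep the recipe and score the experiment in the ordinary way. Record the fraction arrested and the stage reached for each strain on each plate type. If the target is fluorescent, confirm its loss by dividing the background-subtracted signal in the relevant cells by the untreated mean.

Reporting: Attribute the arrest to depletion, and state the compound, solvent and dose, because the exact stage can vary between auxins. A second auxin is most valuable when an effect is faint or missing, whereas this one is complete and requires the tag.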